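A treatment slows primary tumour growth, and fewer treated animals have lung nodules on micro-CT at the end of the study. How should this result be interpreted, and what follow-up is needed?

The treatment reduces the incidence of detectable lung nodules, but that doesn't yet show a specific effect on metastasis. The simplest explanation is that smaller primaries shed fewer cells. It may also slow lung deposits so that they remain below micro-CT detection, roughly 0.5 to 1 mm in vivo, or it may really inhibit dissemination or colonisation.

Start with the existing material. Compare incidence using Fisher's exact test, plot lung burden against primary size, and check that both groups were scanned at the same time after implantation. Then count and measure deposits blind on step sections. Similar numbers of smaller lesions suggest growth inhibition, whereas fewer lesions at comparable primary burden suggest reduced seeding or survival.

The most useful next experiment is to resect primaries at a matched size, such as 400 to 500 mm³, and assess the lungs a fixed interval later. Treating only before surgery tests dissemination, while randomising to treatment afterwards tests outgrowth. Power it on metastasis incidence, which often requires 15 to 20 or more animals per group.

If resection is impractical, collect lungs at matched primary size, remembering that treated animals will have had longer to seed. Tail vein injection tests colonisation independently of the primary, although it bypasses invasion and intravasation.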